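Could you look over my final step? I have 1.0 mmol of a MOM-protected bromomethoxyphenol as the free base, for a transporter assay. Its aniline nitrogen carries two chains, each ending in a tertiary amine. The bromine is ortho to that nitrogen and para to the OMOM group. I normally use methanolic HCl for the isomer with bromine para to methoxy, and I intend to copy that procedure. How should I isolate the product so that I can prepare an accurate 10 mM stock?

Isolate it as the hydrobromide, and keep HCl out altogether. Your other isomer is no guide, because this bromine will be para to a hydroxyl as well as ortho to nitrogen. There, HCl can both remove it and replace it with chlorine, probably through reversible bromination. With HBr, the liberated halogen is Br₂, which can re-form your product. Experience with this is limited, so try a tenth of the following scale first.

1. Cool your 1.0 mmol in 10 mL of dry methanol to −60 °C. Use no chloride sources or electron-rich scavengers.
2. Drip in 0.30 mL of acetyl bromide, allowing for the exotherm as HBr forms.
3. Hold it cold for 30 minutes, then give it about 12 hours at room temperature.
4. Once conversion is complete, evaporate under vacuum and skip the aqueous workup.
5. Search the LC-MS for ions 78 units (debrominated) and 44 units (chloride, 3:1 pair) below the ⁷⁹Br product ion. NMR can hide the chloride.

Obtain a bromide or elemental analysis before making your stock, since all three nitrogens may be protonated.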